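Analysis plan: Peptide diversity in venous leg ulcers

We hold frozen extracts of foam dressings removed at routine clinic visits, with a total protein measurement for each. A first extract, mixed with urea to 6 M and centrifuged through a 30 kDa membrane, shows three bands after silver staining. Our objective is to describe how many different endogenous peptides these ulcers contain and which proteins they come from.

Extraction will be settled first. Filtration in urea alone understates peptide richness on gels and in mass spectrometry, so the three bands will be recorded only as material recovered by that buffer. Adding RapiGest or trifluoroacetic acid (TFA) beforehand improves the yield, possibly by reducing binding to retained proteins or the membrane.

1. We will divide one extract among three conditions: urea alone, urea with 0.05% RapiGest, and urea with 0.1% TFA, both at final concentration. Each will go through steps 2–5.
2. Because dressing extracts vary widely in concentration, each input will be adjusted to 280 µg of protein in 100 µL. It will receive 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, with the assigned additive, and stand for 30 minutes at room temperature.
3. Mixtures will be spun at 10,000 g for 30 minutes through buffer-rinsed 30 kDa regenerated cellulose. A 100 µL extraction buffer wash will be pooled with each filtrate.
4. About 22 µL will be examined on a silver-stained 10–20% Tricine gel alongside 1 µL of unfiltered extract.
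5. Another 80 µL will be acidified with 5 µL of 10% formic acid, desalted on StageTips and analysed by LC-MS/MS without digestion. Searches will use nonspecific cleavage and a 1% false discovery rate, permitting methionine oxidation and deamidation.
6. A fuller lane with either additive will indicate that extraction was limiting. The buffer yielding the most unique peptides will be used for all patients, since protein totals can mask differences.
7. One preparation will be split between two filters to assess repeatability. No peptide will be declared absent without replicate preparations and injections.

The evidence for these conditions is limited. Our results will describe identifications at roughly 700–6,400 Da and will make no claim about absolute recovery.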